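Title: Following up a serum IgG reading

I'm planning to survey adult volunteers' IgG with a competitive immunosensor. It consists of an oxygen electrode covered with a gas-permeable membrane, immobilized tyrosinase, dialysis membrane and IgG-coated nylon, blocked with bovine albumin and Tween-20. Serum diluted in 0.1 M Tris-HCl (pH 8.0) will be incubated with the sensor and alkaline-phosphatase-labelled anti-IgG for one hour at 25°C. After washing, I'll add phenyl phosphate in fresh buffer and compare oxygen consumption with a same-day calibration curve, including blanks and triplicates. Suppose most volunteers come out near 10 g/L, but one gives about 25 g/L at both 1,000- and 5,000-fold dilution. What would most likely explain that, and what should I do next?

In this sensor, serum IgG competes with the IgG on the nylon for a limited amount of labelled antibody. After washing, the bound alkaline phosphatase converts phenyl phosphate to phenol, which tyrosinase oxidizes, consuming oxygen. More serum IgG therefore means less bound enzyme and less oxygen consumption.

A falsely high reading would need something to suppress that signal. Could this serum contain an enzyme inhibitor or something that interferes with antibody binding? It is diluted at least a thousandfold and washed away before the substrate goes in, so small inhibitors should have little effect, and any residual serum phosphatase would push the result lower. An unrelated interferent or a loss of sensor response would also be unlikely to give the same calculated concentration at dilutions fivefold apart. The assay is seeing about 25 and 5 µg/mL, and provided both lie within the working range of the curve, their agreement is good evidence that it is measuring IgG.

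The most likely explanation is that this volunteer really has raised IgG. The usual adult range is roughly 7–16 g/L, so your other results fit well and 25 g/L is clearly high but entirely plausible. It could be a polyclonal increase, as in chronic infection, autoimmune disease or liver disease, or a monoclonal protein, as in monoclonal gammopathy of undetermined significance or myeloma. A total IgG measurement cannot distinguish these.

Next, have a fresh sample measured by a clinical laboratory using nephelometry or turbidimetry, with IgA, IgM and serum protein electrophoresis. A broad rise in the gamma region points to a polyclonal response, while a narrow band calls for immunofixation and serum free light chains. Follow your study's procedure for incidental findings so that a clinician reviews the result with the volunteer, without presenting it as a diagnosis, and keep the value in your survey.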